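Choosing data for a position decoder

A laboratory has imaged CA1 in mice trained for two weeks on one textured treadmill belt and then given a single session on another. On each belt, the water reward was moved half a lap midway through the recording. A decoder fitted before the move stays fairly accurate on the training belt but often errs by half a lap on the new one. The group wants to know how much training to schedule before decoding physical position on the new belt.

No schedule follows from these data, because the error may outlast familiarization. Half-lap errors are expected when fields follow the reward. In a second environment with the same task, such goal-referenced cells can dominate even after matched training. The new belt was both unfamiliar and second, so either property could be responsible.

Train on that belt with a fixed reward until its lap count equals the first belt's. Then record about 100 laps on each side of a half-belt reward move. Correlate population vectors between blocks, aligning them once by belt position and once by distance from reward, and retest the decoder. Include control mice kept on the original belt to gauge the effects of time and repeated moves.

If spatial alignment recovers toward each animal's baseline, novelty is the likely cause and extra training is worthwhile. If reward alignment still dominates, treat the decoder's output as largely reward-relative.

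Evidence for persistence is confined to tactile belts and is thin. Laboratories disagree for unknown reasons, so run this check before fixing the schedule.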